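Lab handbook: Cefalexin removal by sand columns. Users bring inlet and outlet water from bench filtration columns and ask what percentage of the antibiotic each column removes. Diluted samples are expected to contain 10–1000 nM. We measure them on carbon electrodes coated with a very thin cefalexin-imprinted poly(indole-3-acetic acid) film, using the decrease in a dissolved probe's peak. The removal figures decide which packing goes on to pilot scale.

Most people first reach for ferrocenedimethanol, which is neutral and gives a large peak. Once extracted, however, the film may barely hinder it, so inlet and outlet read alike whatever the column removes.

1. Use 10 mM ferricyanide in phosphate buffer, pH 7.4. The film's continued suppression of this probe lets binding register.
2. Record bare and coated peaks. These confirm coverage only, since unextracted films also block unsuitable probes.
3. Extract for 30 minutes in stirred 0.1 M NaOH and record I₀. Require a substantial rise that stops clearly short of bare, because the barrier must survive.
4. Rinse, incubate for about 30 minutes in stirred, probe-free sample, rinse identically and record I. Use fresh films, because re-extracted ones can be erratic.
5. Calibrate S = (I₀ − I)/I₀ against log concentration, including non-imprinted films to expose nonspecific binding. Support for this probe choice is narrow, so compare probes if the margin is poor.
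6. Check blanks, spike recovery and related antibiotics, which can distort concentrations.
7. Convert S to dilution-corrected concentration, since the response is logarithmic. Report removal as 100 × (1 − outlet/inlet).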